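# Bridge short scaffolds before linking with BAC ends

Think of this when building super-scaffolds from a shotgun assembly whose next available links are several times longer than its scaffolds. In rice assembled with RePS, linking 30 kb scaffolds directly with BAC end pairs spanning 120–190 kb can make super-scaffolds nearly twice as long as they should be, even with dense BAC ends. Treating intermediate-range links as optional risks a badly inflated assembly.

## Why it happens

Each pair links scaffolds about four to six places apart. The skipped neighbors probably fall into interleaved chains that count each other's sequence as gaps. How the scaffolder handles long gaps may also matter.

## What to do

1. After scaffolding with plasmid pairs, obtain a close, collinear relative's assembly. A fragmented draft can serve, probably because its breaks mostly fall elsewhere.
2. Align the assemblies and join scaffolds that unique anchors place consecutively on the relative. Require at least two pieces of evidence per link.
3. Borrow order, orientation and approximate gap sizes, but never bases. Leave borrowed gaps out of genome size estimates, because they reflect the relative.
4. Only then add BAC pairs and anchor to the map.

In rice, this whole procedure gives megabase super-scaffolds whose long-range order largely agrees with the genetic map. Highly repetitive reads stay unassembled, and roughly a tenth of the assembled sequence remains unmapped, although it holds very few genes.

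To check for inflation, compare total span, including gaps, with an independent genome size estimate. Check marker order within super-scaffolds too, although this does not verify local joins, and borrowed order can hide real rearrangements.

Without a suitable relative, run BAC-only linking and check its span. If it is inflated, 40 kb fosmid end pairs are the first bridge to try.

## How far it reaches

Bridging works between indica and japonica rice drafts at about 6x coverage. Check first with more distant relatives, thinner drafts or more repetitive genomes. Don't assume that the inflation carries over to other scaffolders or other insert-to-scaffold ratios.

## When the usual approach is right

BAC pairs remain useful once intermediate links have lengthened the scaffolds. If BAC-only linking gives a normal span, with most sequence placed and consistent local order, bridging is probably unnecessary.

## The decision

When BAC inserts are four to six times longer than your scaffolds, do not count on end density to order them. Unless BAC-only linking passes those checks, bridge first and add the BACs afterward.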